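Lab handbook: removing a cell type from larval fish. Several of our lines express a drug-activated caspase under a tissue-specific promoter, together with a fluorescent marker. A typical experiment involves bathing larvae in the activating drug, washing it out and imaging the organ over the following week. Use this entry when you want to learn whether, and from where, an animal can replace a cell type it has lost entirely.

An organ can look differentiated and glow brightly while it is still rapidly adding cells. The drug kills only those expressing the transgene during exposure, so immature cells probably escape and switch it on afterward. Their expansion can conceal regeneration from progenitors.

1. **Find when developmental proliferation drops.** Label untreated animals with EdU for 48 hours at successive ages. This matters most, because brightness does not show readiness. In zebrafish acinar tissue, the drop comes at about 7 days post fertilization (dpf).
2. **Treat after the drop.** For ela3l-driven caspase-8, use 5 µM AP20187 from 7 to 9 dpf. Expect virtually complete loss, whereas dosing at 5–7 dpf leaves several percent and suits only work that tolerates a remnant. Other ablation systems need their own exposure times.
3. **Pilot any new tissue or rearing condition.** Ablate before and after its drop, since the rule rests on just two windows in one tissue and the optimum is unknown.
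4. **Collect at 0, 2, 4, 6 and 8 days after washout.** Give EdU for the preceding 48 hours, and divide treated volume by age-matched control volume to allow for growth. Complete acinar loss brings a stall of about four days before recovery speeds up.
5. **Assess completeness on days 2–4.** Dying cells are still being cleared at washout, and by day 8 partial and complete ablations look alike.
6. **Count reporter-positive nuclei.** Debris and protein clumps can pass for survivors. Confirm acinar loss by ela3l and trypsin qPCR.
7. **Look for EdU in reporter-positive cells through day 4.** It should be rare. If it is common, start later, because a higher dose cannot kill cells lacking the caspase.
8. **Add a ptf1a reporter or carboxypeptidase A stain.** A handful of ela3l-negative cells persist in the pancreatic head. They probably supply the recovery, although permanent lineage tracing has confirmed neither this nor the escape mechanism.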